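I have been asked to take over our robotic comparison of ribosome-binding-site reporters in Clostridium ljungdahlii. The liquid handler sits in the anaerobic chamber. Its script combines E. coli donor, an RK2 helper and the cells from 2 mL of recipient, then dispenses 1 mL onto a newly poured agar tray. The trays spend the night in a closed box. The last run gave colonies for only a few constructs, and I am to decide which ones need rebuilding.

A quick rebuild list would blame constructs for failures that the mating conditions could explain. That script leaves a few cells in a puddle, and the box keeps it there. RK2 transfer works better on dry agar, probably because the cells are held together. With only a few recipients per million converted at best, blanks could be chance.

I will dry the 1.5% agar trays unsealed and inverted at 37 °C for two days, then let them become anaerobic. A few minutes in the hood is unlikely to do it.

Each mating needs about 40 mL of recipient at OD600 0.2–0.3, plus 40 mL of donor and 10 mL of helper at 0.2–0.5. I will wash the E. coli anaerobically and combine the pellets in roughly 100 µL. Once spread, that must dry completely over 12–20 hours at 37 °C, so the box goes.

Support for drying is thin, so I will first split one mixture across fresh and dried trays, in triplicate, and compare transconjugants per recipient. Rebuilding can wait.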